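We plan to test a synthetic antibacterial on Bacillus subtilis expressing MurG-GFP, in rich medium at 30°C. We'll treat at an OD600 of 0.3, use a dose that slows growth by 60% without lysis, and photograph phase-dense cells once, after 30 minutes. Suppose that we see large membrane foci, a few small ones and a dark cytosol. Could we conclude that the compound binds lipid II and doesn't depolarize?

You needn't blame dying cells, given your nonlytic dose and selection by phase density.

Your inference does, though, assume that a marker which stays attached has escaped a disturbance. A marker can remain bound while the regions it inhabits are rearranged, and several kinds of injury may then produce the same bright patches.

MurG apparently needs no potential to bind, and depolarization by valinomycin clusters its fluid domains, probably because MreB gathers some of them. Neither the dark cytosol nor the large foci would exclude depolarization, so you could be discarding the correct mechanism.

Those few small foci would be your best clue. Valinomycin leaves them beside the large ones, although fewer as time passes. Vancomycin abolishes them, and nisin also displaces MurG into the cytosol. Add a 10-minute image and score the three features separately against these drugs, giving valinomycin and its control 300 mM KCl.

The references represent only one drug per class, so any match is provisional. Test depolarization with both DiSC3(5) and GFP-MinD, and test wall synthesis by overlaying GFP-MreB images taken 30 seconds apart. Depolarization with continued movement of unclustered, membrane-bound MreB would support a valinomycin-like action.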